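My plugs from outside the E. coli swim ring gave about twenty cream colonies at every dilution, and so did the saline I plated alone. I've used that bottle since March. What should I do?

Your saline is almost certainly contaminated. It grew colonies by itself, and anything coming from the plugs should have fallen in number with dilution. A steady twenty is what you get when the diluent adds the same dose to every plate.

1. Retire the March bottle, along with any aliquots or solutions made from it.
2. Make fresh 0.85% NaCl, autoclave it for 15 to 20 minutes at 121 °C, and keep it in small portions that you open for one session only.
3. Plate 100 µl each of the old and new saline, using fresh tips and a sterile spreader. Include an unopened plate and one that you only touch with the spreader, then incubate them as you did before.
4. Repeat the experiment from fresh swim plates, taking the outside plugs first and plating the undiluted suspension too. Add a diluent blank at the start and end.

If only the old saline grows, you have your answer. If the unopened plate grows, replace that batch of plates. If both salines grow but the unopened plate is clean, suspect your tips, tubes, pipette or spreader, with the spreader plate telling you whether it is the last of these.

Don't subtract twenty and keep the counts, because that background could hide a few real cells. Recheck other recent experiments that used this bottle, especially those with low counts or where you used it to prepare the inoculum.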